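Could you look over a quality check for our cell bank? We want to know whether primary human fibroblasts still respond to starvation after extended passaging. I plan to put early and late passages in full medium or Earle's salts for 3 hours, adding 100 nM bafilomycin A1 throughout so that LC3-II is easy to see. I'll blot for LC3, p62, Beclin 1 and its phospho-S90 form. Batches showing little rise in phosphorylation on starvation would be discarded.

Add matching dishes without bafilomycin, and base your decision on those. At your dose and timing, the drug can itself induce S90 phosphorylation in fully fed cells. With it in every dish, a healthy batch could show little difference between media and be thrown away.

1. For each passage, prepare four conditions: fed with vehicle, starved with vehicle, fed with drug and starved with drug.

2. Divide phospho-S90 by total Beclin 1 to obtain P. Score each batch as P(starved with vehicle)/P(fed with vehicle).

3. Work out P(fed with drug)/P(fed with vehicle) at each passage. The drug response is known only qualitatively, from cancer lines, so this tells you how much it matters in fibroblasts. Don't use it as a correction factor, because the two stimuli may not combine predictably. A band in treated fed cells also needn't mean that your medium ran out.

4. Pretreat extra fed dishes with 5 mM N-acetylcysteine for 1 hour, then add drug or vehicle. Inhibiting the vacuolar ATPase can generate reactive oxygen species, and losing the induced band would support that still tentative explanation. Keep the antioxidant out of your scoring dishes, as it may change autophagy too.

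5. Obtain flux for each passage and medium by subtracting loading-normalized LC3-II in vehicle from that in drug. The extra phosphorylation could conceivably inflate basal flux, although this hasn't been shown, so see whether p62 loss in vehicle dishes agrees.

6. Should the drug move S90 about as much as starvation does, run a series of shorter treatments. Choose one in which LC3-II builds up while phosphorylation stays low.

7. If you distrust the band, compare tagged wild-type Beclin 1 with the S90A mutant, which cannot be phosphorylated there.

Switching to chloroquine would require the same controls, since you can't assume that it leaves S90 alone.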